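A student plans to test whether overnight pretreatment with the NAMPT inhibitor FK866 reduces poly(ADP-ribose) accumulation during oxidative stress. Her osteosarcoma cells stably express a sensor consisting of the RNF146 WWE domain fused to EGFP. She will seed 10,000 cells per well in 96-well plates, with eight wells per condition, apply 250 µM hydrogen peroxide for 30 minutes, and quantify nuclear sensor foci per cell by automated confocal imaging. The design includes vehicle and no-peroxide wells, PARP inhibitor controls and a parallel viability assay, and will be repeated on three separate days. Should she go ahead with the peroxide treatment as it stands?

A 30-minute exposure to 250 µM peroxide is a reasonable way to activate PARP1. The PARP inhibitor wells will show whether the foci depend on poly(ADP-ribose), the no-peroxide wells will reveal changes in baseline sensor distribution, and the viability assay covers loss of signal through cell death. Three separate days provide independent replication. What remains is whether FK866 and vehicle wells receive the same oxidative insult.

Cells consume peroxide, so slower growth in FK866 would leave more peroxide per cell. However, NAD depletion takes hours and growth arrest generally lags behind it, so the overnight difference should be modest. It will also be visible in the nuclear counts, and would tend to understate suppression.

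The medium may also consume peroxide, particularly if it contains pyruvate, but both groups share the same formulation and strand breaks form within minutes. If scavenging or polymer turnover erased the response by 30 minutes, the vehicle wells given peroxide would lack foci too. She would see a failed induction and could not mistake it for an effect of FK866.

Could this much oxidant disable the sensor itself? That would deserve attention if the signal depended on a reporter enzyme continuing to work in stressed cells. Here she counts where already fluorescent EGFP has gathered, which needs no substrate or ATP to report, and its chromophore is sheltered within a stable protein. Any serious loss of fluorescence would be plain in the same images as dim nuclei. Lowering the dose to protect the sensor would risk shrinking the response that she hopes to see reduced.

The risk of a misleading result escaping her present controls is small. She should go ahead with 250 µM peroxide for 30 minutes as planned.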